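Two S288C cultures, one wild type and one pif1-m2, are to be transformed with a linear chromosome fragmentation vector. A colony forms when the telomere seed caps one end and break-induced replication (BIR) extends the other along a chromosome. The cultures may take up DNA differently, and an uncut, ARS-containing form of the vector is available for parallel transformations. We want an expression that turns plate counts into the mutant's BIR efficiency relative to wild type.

The uncut vector still carries its telomere seed, and the mutant lacks most of its nuclear Pif1, a helicase that acts on telomeric DNA. Such a circle can yield no pif1-m2 transformants. A simple model shows why that matters.

Let K represent the competence of a preparation, b the efficiency of BIR, and f the fraction plated. For a fixed DNA amount, the expected linear-vector count is

L = K × b × fL.

A circle needs no repair, but it must be established and maintained, with efficiency p. Its expected count is

C = K × p × fC.

Dividing the corrected counts cancels competence:

E = (L/fL) / (C/fC) = b/p.

It follows that

E(mutant) / E(wild type) = [b(mutant) / b(wild type)] × [p(wild type) / p(mutant)].

This measures relative BIR only when the last factor is close to one. If the mutant's p is halved, its apparent efficiency doubles. If no control colonies grow, E is undefined. Plating more changes f and leaves p untouched. Switching plasmids for the mutant alone also fails, because different plasmids have different values of p.

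The procedure follows from these conditions.

1. Select a CEN/ARS plasmid with the same marker and no telomeric sequence, and use it in both strains.
2. Pilot both circles to choose dilutions, plating all of the mutant's seed-bearing transformation undiluted.
3. Transform portions of each preparation with 100 ng of linear vector or seed-free plasmid.
4. Examine raw control counts. Loss of both circles suggests a competence or selection problem, whereas mutant-specific loss of the seed-bearing circle suggests incompatibility.
5. Calculate E and compare strains over at least three independent experiments, excluding values normalized to another plasmid.

The failure is established for only one vector in this background. The seed is the likely cause, which you can test by removing it from the same backbone.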